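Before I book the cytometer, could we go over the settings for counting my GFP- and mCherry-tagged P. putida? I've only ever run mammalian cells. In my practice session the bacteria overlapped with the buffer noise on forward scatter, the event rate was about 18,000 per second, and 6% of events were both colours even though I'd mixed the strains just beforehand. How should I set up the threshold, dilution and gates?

Trigger on side scatter and dilute about tenfold further. Your double positives are most likely two cells passing the laser together, which is common at 18,000 events per second.

1. Bring buffer alone, untagged cells, each tagged strain alone and a fresh 1:1 mix. Use PBS filtered at 0.1 or 0.2 µm, and flush the instrument until the blank is quiet.

2. Put scatter and fluorescence on log scales, recording height, area and width. Use 488 nm excitation with about 530/30 for GFP, and 561 nm with about 610/20 for mCherry. Check that laser is available before booking, because 488 nm excites mCherry poorly.

3. Find the GFP cells by fluorescence and backgate onto scatter. Raise the voltages until they sit mid-scale, then set the side scatter threshold just below them. A GFP-only trigger would miss your red strain.

4. Aim for about 10⁶ cells/ml, starting near 1:1,000 from an OD600 of 1. Use the lowest flow rate and stay below roughly 1,000 to 2,000 events per second.

5. Draw a generous scatter gate, then plot GFP against mCherry. Set the boundaries with your untagged and single-colour controls, expecting little compensation. Collect at least 20,000 cells, rinse between samples, and add counting beads for absolute counts if the instrument doesn't measure volume.

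6. Run the mix at three dilutions. Coincidence falls in proportion to concentration, so choose one giving under 1% double positives. If the percentage stays high, suspect clumps and vortex in PBS with 1 to 2 mM EDTA. Pulse-shape doublet gating is much less effective for bacteria than for mammalian cells.

If side scatter still overlaps the noise, trigger on GFP or mCherry with OR logic, where available. Should the red cells look dim, give the washed samples an aerated hour in PBS for mCherry to mature. Check one mix against plate counts to confirm that you aren't losing either strain.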